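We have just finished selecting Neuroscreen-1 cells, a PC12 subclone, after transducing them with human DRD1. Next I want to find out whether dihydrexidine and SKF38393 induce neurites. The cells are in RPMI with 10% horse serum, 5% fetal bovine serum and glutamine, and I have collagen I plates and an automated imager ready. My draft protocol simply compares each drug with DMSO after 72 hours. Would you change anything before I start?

Yes, put the cultures into 10 µM haloperidol now. Even after selection, D1-expressing PC12 cells grow neurites without added drug, apparently in response to dopamine they release. That would raise your DMSO baseline and could conceal either agonist. If the stock is already full of neurites, consider transducing again with haloperidol present from the outset.

Seed with the antagonist, wash thoroughly the next day, and add your compounds in 10 µM reserpine. Washing frees the receptor, while reserpine depletes the dopamine that would otherwise reactivate it. Keep reserpine in the DMSO wells too, for all 72 hours. Each response is neurite length per cell with drug and reserpine, minus that with DMSO and reserpine.

The concentrations have been established in just one line, so run a pilot. Untreated D1 cells should outgrow parental cells, and either reserpine or 10 µM SCH-23390 should reduce the excess. If only SCH-23390 does, suspect incomplete depletion or constitutive activity. Finally, confirm that 10 µM SKF81297 restores neurites under reserpine, so you know the cells remain capable of growing them.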